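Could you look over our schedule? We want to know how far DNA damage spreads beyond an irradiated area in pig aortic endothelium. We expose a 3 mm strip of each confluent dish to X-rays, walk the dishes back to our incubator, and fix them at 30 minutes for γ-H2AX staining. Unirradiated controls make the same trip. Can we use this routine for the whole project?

Keep the dishes warm and motionless at the irradiator until fixation, without changing the medium. Cells appear to relay and regenerate the damage signal, and walking probably dilutes the local messengers sustaining that relay. Damage can therefore fall even millimetres away, and your controls have no such signal to lose.

The evidence is thin and may not extend to aortic cells, so run carried and stationary dishes, each with shams, all fixed at 30 minutes. Over a preselected distance band, subtract the carried excess over sham from the stationary excess. Until then, call carried results probable underestimates.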